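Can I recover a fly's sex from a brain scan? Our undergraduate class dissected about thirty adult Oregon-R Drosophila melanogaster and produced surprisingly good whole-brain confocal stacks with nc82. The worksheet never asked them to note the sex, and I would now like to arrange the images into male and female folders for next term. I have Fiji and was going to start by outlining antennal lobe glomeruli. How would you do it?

You can do this by eye, with close to 100% accuracy, if you scroll to the protocerebrum. It separates the sexes much better than glomeruli do, and it needs no alignment. Look first for a thick arch above the central complex, a broad ring around the mushroom body peduncle, and an enlarged lateral junction joining them. These indicate a male, as does a fuller pars intercerebralis region at the dorsal midline. Learn the contrast from known brains at equivalent depths. The accuracy evidence comes from one laboratory, so check yourself on a fresh, coded set of known sex.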